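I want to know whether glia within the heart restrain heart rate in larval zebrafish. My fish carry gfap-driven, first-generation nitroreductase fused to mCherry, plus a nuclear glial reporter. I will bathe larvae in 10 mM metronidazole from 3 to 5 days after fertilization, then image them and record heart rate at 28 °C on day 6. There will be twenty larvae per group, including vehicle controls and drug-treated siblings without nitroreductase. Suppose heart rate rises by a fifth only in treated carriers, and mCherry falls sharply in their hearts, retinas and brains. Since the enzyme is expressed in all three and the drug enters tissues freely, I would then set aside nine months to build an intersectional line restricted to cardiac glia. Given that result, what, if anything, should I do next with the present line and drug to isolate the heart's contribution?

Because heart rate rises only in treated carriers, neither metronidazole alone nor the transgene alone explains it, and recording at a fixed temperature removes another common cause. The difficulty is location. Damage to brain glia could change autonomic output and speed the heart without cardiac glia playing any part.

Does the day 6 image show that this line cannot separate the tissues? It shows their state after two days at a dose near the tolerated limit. It also reflects just one way of giving the drug. In such larvae, it has been found experimentally that injecting metronidazole into the caudal vein can clearly reduce the cardiac signal while leaving the retina apparently unchanged. Venous blood reaches the heart first, which is a plausible reason, though anatomy alone would not tell me that the difference is enough to spare anything. Support for that sparing is limited, so I need to establish it in my own fish.

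I will postpone the intersectional line and pilot caudal vein injections during days 3 to 5, varying the dose and comparing single with daily injections. Vehicle-injected carriers and drug-injected noncarriers will serve as controls. On day 6 I will measure mCherry and count glial nuclei in the heart, retina and brain, then choose the lowest exposure that depletes the heart, reducing it if the other tissues also lose cells.

If heart rate at 28 °C still rises when only cardiac glia are detectably depleted, I will confirm the result by laser ablation of those cells against a sham control. Agreement between the two would make brain injury an unlikely explanation.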